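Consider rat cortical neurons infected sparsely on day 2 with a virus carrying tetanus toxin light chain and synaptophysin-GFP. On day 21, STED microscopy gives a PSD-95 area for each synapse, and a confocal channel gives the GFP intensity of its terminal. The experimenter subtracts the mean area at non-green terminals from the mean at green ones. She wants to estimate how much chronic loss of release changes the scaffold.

**Start with how a terminal gets classified.** Seeing GFP takes many fluorescent molecules, whereas one toxin molecule can cleave many copies of VAMP2. Weak expression can therefore leave a terminal both dark and silent. Lowering the GFP cutoff cannot exclude a terminal already at background.

**Write down the means.** Let active synapses have mean area A and silent ones mean area S. If a fraction f of dark terminals is fully silenced, their mean is fS + (1 − f)A. Her subtraction gives

D = S − [fS + (1 − f)A] = (1 − f)(S − A).

Sample size appears nowhere, so more synapses merely sharpen a shrunken estimate.

**Make f zero by design.** This is the decisive step. Infect sister cultures on the same day, equally sparsely, with toxin or matched reporter-only virus. Compare synapses clearly contacted by green terminals in both. The controls contain no toxin, and both groups share the virus's cell preferences. Use receiving cells without GFP to limit postsynaptic expression, and analyze coverslips as units, blocked by preparation.

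**Estimate f for the original data.** Stain parallel coverslips for bassoon and uncleaved VAMP2, choosing terminals with VAMP2 hidden. Green terminals in toxin cultures give s, the rate at which silenced terminals score VAMP2-negative. Toxin-free cultures give the background rate b. Dark terminals in toxin cultures are a mixture, so their rate is

q ≈ fs + (1 − f)b, giving f ≈ (q − b)/(s − b).

Measure this locally, because the existing evidence is qualitative and from one culture system.

**Check the assumptions.** Verify the block by evoked FM dye loading, including before synaptogenesis for a developmental claim. Compare overall activity, since separate cultures cannot alone establish synapse specificity. Finally, the factor (1 − f) only shrinks effects: it can make a null inconclusive, but cannot create a difference between neighbors.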